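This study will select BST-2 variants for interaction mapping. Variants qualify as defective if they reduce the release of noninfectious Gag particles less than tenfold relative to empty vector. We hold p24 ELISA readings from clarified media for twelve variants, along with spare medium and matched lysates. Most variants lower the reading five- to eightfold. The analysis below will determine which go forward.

Supernatant p24 includes free antigen, which may predominate when particles are tethered. Five- to eightfold reductions could therefore represent roughly 20–40-fold reductions in particles, so we will treat existing ratios as probable lower bounds and call no variant defective from them.

We will spin equal volumes at 23,000 g for three hours, verify that pellet and supernatant amounts sum to input, and apply the cutoff to vector-to-variant pellet ratios normalized to cellular Gag. Because evidence for this bias varies between laboratories, we will check each condition's pelletable fraction and assume no correction factor.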